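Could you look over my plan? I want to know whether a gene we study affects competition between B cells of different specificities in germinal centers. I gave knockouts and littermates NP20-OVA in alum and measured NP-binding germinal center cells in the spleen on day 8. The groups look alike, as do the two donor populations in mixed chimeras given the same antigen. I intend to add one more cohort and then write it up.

Change the antigen first. At roughly 17 or more NP per OVA, NP dominates so completely that altered competition can disappear. Your chimeras share that problem, and they test fitness between genotypes. Pilot conjugates near NP3 and NP9 in wild-type mice, choosing one where OVA binders lead and one where NP binders lead, with both populations measurable. Immunize both genotypes with each, stain with NP-PE and OVA tetramers in parallel tubes, and compare each mouse's ratio of normally dominant to subdominant cells. If the gene restrains dominance, knockouts should lean further toward OVA with one conjugate and toward NP with the other.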